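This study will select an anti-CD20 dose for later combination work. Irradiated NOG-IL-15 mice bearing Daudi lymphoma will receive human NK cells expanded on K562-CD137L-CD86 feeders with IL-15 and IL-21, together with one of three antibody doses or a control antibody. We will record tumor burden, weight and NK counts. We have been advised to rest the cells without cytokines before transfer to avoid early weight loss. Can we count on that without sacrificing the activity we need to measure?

Yes. In irradiated NOG-IL-15 mice, resting prevents the weight loss and leaves human IFN-γ undetectable in plasma. Rested cells keep CD16, remain active with anti-CD20 against Daudi lymphoma, and persist at least as well as unrested cells at about three weeks. Cells harvested directly from cytokines cause weight loss at 24–48 hours, which is drastic with some donors and could remove animals before any dose response emerges.

**Preparation.** Cultures will be washed on day 11, held in cytokine-free medium, and harvested on day 14. Every arm will receive cells prepared this way. Mice will be given 0.9 Gy four days before a single intravenous injection of ten million cells. Donors will be balanced across antibody doses, and an additional irradiated group will receive vehicle.

**Tolerability.** Protection has not been established for every donor, so mice will be weighed before transfer and daily for at least three days, under the approved humane endpoints. Percentage change from baseline will be reported by donor and arm. Any loss matched in the vehicle group will point us to irradiation or handling. If loss is confined to cell recipients, we will first try a longer rest or a different donor before enrolling more mice.

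**Efficacy.** We will compare tumor growth at each anti-CD20 dose with growth in mice given NK cells and control antibody, accounting for donor and for repeated measurements of each animal. All early removals will be listed with their timing and reason. Blood and spleen NK counts at about three weeks will show whether the arms had comparable numbers of effector cells.

**Selection.** We will fix the required degree of tumor control before unblinding. The lowest antibody dose that reaches it will go forward into the combination work, again with rested cells.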